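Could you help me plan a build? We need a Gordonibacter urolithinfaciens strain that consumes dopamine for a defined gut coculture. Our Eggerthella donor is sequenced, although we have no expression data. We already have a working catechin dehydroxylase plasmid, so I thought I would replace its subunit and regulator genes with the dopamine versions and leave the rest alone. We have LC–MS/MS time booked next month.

I would make a fresh insert from the donor, because the catechin accessory genes left in your plasmid will not support the dopamine enzyme.

1. Compare the donor's locus with related clusters to locate its boundaries, then clone all of dadhA–I, dadR and dadS with their native promoters. This is the decision that matters most.

2. Sequence the construct and confirm that dadhD–H are intact. The helicase-domain gene dadhD and the hypothetical gene dadhE look like passengers, but they are just as necessary as the chaperone and the two membrane ferredoxins.

3. Incubate the strain anaerobically with dopamine and measure m-tyramine, using the donor and an empty-vector strain as controls.

4. If product is absent, look for DadhA protein. Its absence directs you to regulation or dadhD, while its presence suggests a maturation or electron-transfer fault.

5. Use the full construct in your coculture unless size causes trouble. You can drop the predicted anchor gene dadhC, or dadhI, or dadS, but whether all three can go together is unestablished, so assay each shortened version.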